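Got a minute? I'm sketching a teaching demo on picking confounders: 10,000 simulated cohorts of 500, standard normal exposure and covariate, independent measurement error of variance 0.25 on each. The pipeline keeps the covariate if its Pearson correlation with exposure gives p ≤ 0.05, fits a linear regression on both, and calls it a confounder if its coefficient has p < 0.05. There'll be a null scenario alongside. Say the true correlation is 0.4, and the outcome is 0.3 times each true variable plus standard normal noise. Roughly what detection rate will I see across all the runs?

Besides adding noise, measurement error weakens the correlation used for screening, which could discard a real confounder. Each measured variable has variance 1.25, so the observed correlation is 0.4/1.25 = 0.32. With 500 observations, passing requires only about 0.088. On the Fisher scale, the expected statistic is about 7.4 against a threshold of 1.96, so the screen loses essentially nothing.

The regression must also cope with attenuation and correlated predictors. Each measured variable has covariance 0.42 with the outcome, giving coefficients of 0.42/(1.25 + 0.4), or about 0.255. Residual variance is about 1.04, and the standard error is about 0.043. The expected t statistic is therefore roughly 5.9, again far above the threshold.

Measurement error has one further effect: a correlated covariate picks up some of the imperfectly measured exposure's influence. This matters only for interpreting the null. If that scenario keeps the correlation and exposure effect but removes the covariate's effect, its fitted coefficient is still about 0.02, giving roughly 8% false positives. If the covariate is independent of both exposure and outcome, the rate is about 0.25%.

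For the stated scenario, the detection rate will be essentially 100%, roughly 99.99% or better, with perhaps zero to two misses among 10,000 cohorts. Demonstrating failure of the screen would require a much weaker true correlation, around 0.1, or much smaller cohorts.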